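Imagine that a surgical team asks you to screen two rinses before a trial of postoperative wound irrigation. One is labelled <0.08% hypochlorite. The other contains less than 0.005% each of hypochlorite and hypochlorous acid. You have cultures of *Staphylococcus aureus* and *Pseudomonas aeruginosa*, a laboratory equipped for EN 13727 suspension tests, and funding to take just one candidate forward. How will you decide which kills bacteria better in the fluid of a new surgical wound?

Suspend your bacteria in peptone broth instead of standard diluent, and pair that with low albumin. This choice matters more than anything else I'll tell you today.

Consider what the standard loads would do to your screen. Under the clean load, both candidates look strong. Yet the weaker rinse is inactive in acute exudate at the same tenfold dilution, and the stronger one is flattered by some 3–5 log10. You might reach for the dirty load, 3% albumin plus 3% erythrocytes, because its protein content resembles exudate's. But that understates the stronger rinse, so you could discard a candidate that does kill in exudate. Peptone with low albumin tracks the stronger rinse much better on average, and it exposes the weaker one's failure. Perhaps peptides use up chlorine more readily than folded albumin, or perhaps the broth just provides a middling amount of organic matter.

Here is the bench work. Prepare sterile broth at pH 7.2 from 15 g/L casein peptone, 5 g/L soy peptone and 5 g/L sodium chloride. Don't adjust it to a BCA protein reading, which will be far too low for peptone. Make your bacterial suspensions in it. Mix 1 mL of suspension with 1 mL of 3 g/L bovine serum albumin, with no erythrocytes, and leave it for two minutes at room temperature. Then add 8 mL of rinse. Your tube now holds 2 g/L peptone and 0.3 g/L albumin. At 1, 5 and 15 minutes, transfer a sample into neutralizer, plate it and count survivors.

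What you get approximates killing in diluted acute exudate. Benefit to patients is a question for the trial itself. Rank the two rinses on their reductions in peptone plus albumin, and give the surgeons that ranking.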